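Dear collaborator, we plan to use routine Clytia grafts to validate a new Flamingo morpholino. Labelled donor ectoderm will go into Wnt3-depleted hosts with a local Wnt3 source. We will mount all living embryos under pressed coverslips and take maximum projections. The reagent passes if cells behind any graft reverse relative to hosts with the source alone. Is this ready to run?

Your reference leaves out both the reagent and the material carrying it, so a response that any similar material would provoke will look specific. Biochemists meet this when calcium seems to switch on a transporter in lipid vesicles, although magnesium serves just as well, probably by steadying the membrane.

In your assay, ordinary ectoderm can be that substitute. When incompletely integrated, it can behave as an aboral pole, probably because of tension or adhesion changes, and reverse the cells behind it. A useless morpholino could pass.

Please add a comparable number of control-morpholino grafts, put spacers under the coverslips, and replace projections with three-dimensional actin images. Judge integration first, excluding from the verdict any graft that sticks out, forms a rosette or has elongated cells around its edge. Keep grafts well away from the Wnt3 source, where a good morpholino could appear to fail. Pass the reagent only if flush knockdown grafts reverse aboral neighbours while leaving oral and lateral ones normal, and flush controls cause no reversal.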